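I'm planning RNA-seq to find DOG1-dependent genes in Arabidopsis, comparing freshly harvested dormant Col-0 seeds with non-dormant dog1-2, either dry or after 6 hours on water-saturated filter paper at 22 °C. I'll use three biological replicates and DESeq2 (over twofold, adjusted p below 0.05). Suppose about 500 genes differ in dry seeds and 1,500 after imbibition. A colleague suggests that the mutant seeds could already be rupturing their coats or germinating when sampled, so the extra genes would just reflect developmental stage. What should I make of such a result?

The natural reading is that losing DOG1 alters the stored transcriptome, and that the genotypes diverge further on taking up water. Your colleague's explanation would require the mutant to reach coat rupture within 6 hours. At 22 °C, however, even non-dormant Arabidopsis seeds generally need roughly a day to rupture the testa, with the radicle emerging later. At 6 hours, both genotypes will be hydrated, intact seeds resuming metabolism. Any early molecular move towards germination in dog1-2 is part of the dormancy difference you want to measure. The straightforward reading therefore holds: about 500 genes depend on DOG1, directly or indirectly, in dry seeds, and about 1,500 during early imbibition.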